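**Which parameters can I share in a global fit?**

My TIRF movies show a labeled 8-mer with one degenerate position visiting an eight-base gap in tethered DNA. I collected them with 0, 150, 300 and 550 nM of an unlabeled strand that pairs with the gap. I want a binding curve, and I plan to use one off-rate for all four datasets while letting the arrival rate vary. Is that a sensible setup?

**Best answer:** Let the off-rate vary too. In that concentration range, a complementary strand can make bound probes leave much sooner, with no designed toehold required. Sharing the off-rate would force that change into your arrival rates.

Fit each dwell histogram independently and plot reciprocal mean dwell against concentration, alongside total binding. Expect shorter dwells as binding declines. Add a series with a one-base mismatch, which should suppress binding far less. Labs disagree on how general the shortening is, so look at your plot, and share the parameter only if it is flat.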